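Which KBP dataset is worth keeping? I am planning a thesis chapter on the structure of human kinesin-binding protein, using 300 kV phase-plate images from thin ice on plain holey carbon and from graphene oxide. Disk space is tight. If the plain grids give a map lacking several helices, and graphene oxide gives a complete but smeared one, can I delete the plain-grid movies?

Keep both. About one KBP particle in five in thin unsupported ice is intact, and these supply the views that graphene oxide lacks. The partial majority hides them in your map.

Starting from the full plain-grid stack, remove the dominant partial classes and rerun 2D classification with more classes. Select sharp, complete averages, even sparse ones, with the graphene oxide classes as your guide. Then merge the intact particles from both preparations. Given enough recovered particles, the smearing clears. If views remain missing, try a 30–35° tilt.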